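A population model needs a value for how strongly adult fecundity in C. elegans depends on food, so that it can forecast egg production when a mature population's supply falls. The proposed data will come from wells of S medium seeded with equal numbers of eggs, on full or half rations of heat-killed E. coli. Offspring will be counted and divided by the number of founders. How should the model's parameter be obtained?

Start from how offspring arise. If a well has N founders, a fraction p reach adulthood, and each adult produces b offspring, the count is C = Npb. With equal N,

C_half/C_full = (p_half/p_full) × (b_half/b_full).

The model needs only the last factor. The raw ratio supplies it only when the same fraction matures on both rations.

That is reasonable for a twofold dilution of live food. On heat-killed E. coli in liquid, however, halving a ration adequate for growth can drive larvae into dauer, an observation from laboratory practice that lacks a documented dilution curve. Arrest lowers p_half, so the forecast would exaggerate the loss of eggs from hungry adults.

Dividing by actual adults fails if none mature, and otherwise still mixes in the effects of larval diet. Any design that restricts larvae needs a prior check that they mature, but this one can make p equal to 1 by starting with adults.

Rear all founders on a proven full ration, confirm adulthood near 72 hours, wash, and distribute counted adults between the rations. Give the model the resulting ratio of offspring per adult.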